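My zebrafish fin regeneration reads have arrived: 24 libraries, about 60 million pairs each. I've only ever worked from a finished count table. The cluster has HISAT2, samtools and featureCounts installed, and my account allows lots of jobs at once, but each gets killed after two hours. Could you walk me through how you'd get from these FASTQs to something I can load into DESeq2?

I'd run one job per library as a job array, aligning with HISAT2 and piping straight into samtools sort, then count in a separate job. With 12 to 16 cores and 24 GB of memory, 60 million pairs should usually finish within two hours, but time your largest library first.

- Check the reads with FastQC if available, and trim only if adapter contamination is substantial.
- Download the Ensembl zebrafish primary assembly and matching GTF, avoiding alternate contigs, which create artificial multimappers. Run hisat2-build as its own job, and make a junction list with `hisat2_extract_splice_sites.py genes.gtf > ss.txt`.
- Align each library with `hisat2 -p 12 -x index --known-splicesite-infile ss.txt --no-temp-splicesite -1 R1.fq.gz -2 R2.fq.gz --summary-file sample.log | samtools sort -@ 4 -o sample.bam -`. Expect roughly 80 to 95% alignment.
- Establish strandedness by counting one BAM with featureCounts using -s 1 and -s 2. Use whichever assigns far more reads, or -s 0 if they're similar. Most stranded kits need 2.
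- Count with `featureCounts -T 12 -p --countReadPairs -s 2 -a genes.gtf -o counts.txt *.bam`, substituting your strand setting. Omit --countReadPairs for versions before 2.0.2.

If alignment runs too close to the limit, split both mate files into matching chunks of 20 million reads, align separately and combine with samtools merge, treating every library the same way. Keep --no-temp-splicesite, because HISAT2 otherwise learns junctions separately in each chunk, which can make some multimapped reads look unique and get counted. Put `set -euo pipefail` in your scripts and run samtools quickcheck before counting to catch BAMs truncated by killed jobs.

In R, load the table with `x <- read.delim("counts.txt", comment.char="#", row.names=1, check.names=FALSE)`. The first five columns are annotation, so use `DESeqDataSetFromMatrix(as.matrix(x[,-(1:5)]), colData=samples, design=~condition)`, with your sample sheet rows in the same order as the count columns. Leave the counts raw, and look at a PCA for swapped samples before testing.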